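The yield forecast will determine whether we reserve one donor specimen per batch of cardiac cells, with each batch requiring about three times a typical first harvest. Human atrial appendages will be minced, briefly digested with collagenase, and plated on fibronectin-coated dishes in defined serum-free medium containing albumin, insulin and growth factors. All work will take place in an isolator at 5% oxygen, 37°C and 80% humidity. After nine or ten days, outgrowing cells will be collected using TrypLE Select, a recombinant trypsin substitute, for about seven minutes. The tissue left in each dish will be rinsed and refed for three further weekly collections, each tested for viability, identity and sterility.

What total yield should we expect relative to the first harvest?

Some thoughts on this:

Four collections would give about four times the first harvest if each matched it, comfortably above the threefold requirement. Reaching three requires the later collections to average two thirds of the first, which depends on the fragments staying alive, attached and able to shed migrating cells.

Oxygen is unlikely to be limiting, since 5% is close to tissue levels and small fragments under shallow medium have short diffusion distances. Evaporation at 80% humidity will be roughly four times that at 95%, but lids and routine feeding limit concentration of the medium, and the first harvest faces the same conditions. Enzyme carryover also seems minor. Although the medium lacks serum protease inhibitors, rinsing and refeeding dilute TrypLE to negligible activity.

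What the enzyme does during those seven minutes matters more. It cleaves after lysine and arginine, and fibronectin is readily cut in this way. A treatment that releases the outgrowth will therefore also damage the coating and loosen the fragments. In conventional explant culture, serum supplies fresh fibronectin and vitronectin at every feed, restoring an adhesive surface. Albumin, insulin and growth factors provide no such replacement, and albumin adsorbed to exposed plastic tends to discourage attachment. The cells can make some matrix themselves, but those best placed to do so have just been collected. Loose fragments are then easily lost during rinsing, and floating tissue produces little outgrowth even when viable. Each collection compounds the damage. If, for illustration, each yielded 30% of the previous one, the total would be only about 1.4 times the first.

The sensible planning figure is one to two times the first harvest, probably towards the lower end, so one specimen per batch should not yet be assumed. A shortfall seems likely, although its size is uncertain. Transfer the fragments to freshly fibronectin-coated dishes after each collection, and confirm a threefold cumulative yield with a few donors before fixing the reservation.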